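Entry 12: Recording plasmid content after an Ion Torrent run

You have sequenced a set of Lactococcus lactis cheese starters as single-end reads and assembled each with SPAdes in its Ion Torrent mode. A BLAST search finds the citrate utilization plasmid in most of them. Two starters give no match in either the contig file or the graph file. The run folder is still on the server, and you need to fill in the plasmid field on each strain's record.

Action: Go back to the reads before entering "absent". Whichever instrument supplied them, SPAdes can discard a whole plasmid that was adequately sequenced. Contigs and graph come from the same cleanup, so both can be blank.

Map each starter's trimmed reads to its assembly plus the plasmid reference. Nearly complete plasmid coverage, at a depth relative to the chromosome resembling that of confirmed carriers, means it is present. Try recovering it with plasmidSPAdes, though failure there proves nothing. If deep reads lack plasmid-specific coverage, enter "not detected in the reads".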